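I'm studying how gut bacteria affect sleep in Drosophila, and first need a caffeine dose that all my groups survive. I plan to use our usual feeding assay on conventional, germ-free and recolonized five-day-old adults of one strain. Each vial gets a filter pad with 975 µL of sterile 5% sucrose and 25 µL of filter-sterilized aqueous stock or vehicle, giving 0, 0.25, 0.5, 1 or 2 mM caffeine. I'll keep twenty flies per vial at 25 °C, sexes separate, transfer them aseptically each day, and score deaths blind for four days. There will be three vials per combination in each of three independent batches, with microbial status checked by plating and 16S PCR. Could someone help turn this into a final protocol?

The main question is whether deaths in this assay will reflect caffeine or the conditions around it. Sucrose alone is an incomplete diet, and germ-free flies may have different reserves, but five-day-old adults should manage four days on it. A millilitre of liquid replaced daily makes drying unlikely, and each group's vehicle control will reveal any underlying frailty. Caffeine's bitterness could reduce feeding at the top dose, but you need a concentration the flies survive when it is offered, so any deaths from avoidance properly count against that dose.

Recolonized flies could lose some bacteria through daily transfers onto sterile sucrose, and germ-free flies could become contaminated, but your plating and PCR already address both. The dilution also works. Your highest dose needs an 80 mM stock, about 15.5 mg/mL, which is soluble at 25 °C, although it could crystallize in a refrigerator. It is quite possible that every dose will be tolerated, and that would still answer your question. I see no likely failure that warrants changing the design.

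Run it as planned, using filter-sterilized stocks of 10, 20, 40 and 80 mM, fully dissolved at room temperature, with sterile water as the vehicle. Add 25 µL to 975 µL of sucrose for each pad. Each batch takes 90 vials and 1,800 flies, covering three microbial states, two sexes and five doses in triplicate. Hold them at 25 °C, transfer aseptically to fresh pads daily, score deaths blind at 24, 48, 72 and 96 hours, and check microbial status as intended. After three batches, compare each dose with its matching vehicle control, treating vials as replicates within batches. Take forward the highest concentration at which survival stays close to control levels in every group and both sexes.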